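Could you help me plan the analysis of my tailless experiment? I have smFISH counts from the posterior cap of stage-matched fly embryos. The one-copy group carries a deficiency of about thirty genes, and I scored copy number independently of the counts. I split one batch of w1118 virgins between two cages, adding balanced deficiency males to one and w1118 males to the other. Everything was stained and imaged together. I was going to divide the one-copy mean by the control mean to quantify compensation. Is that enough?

Yes, that ratio is the right basis for your estimate. Comparisons like this go wrong when the mothers carry the deficiency. Losing a copy of many genes can change their eggs and lift even zygotic expression, so that incomplete compensation seems complete. Your deficiency came in through the males, and both cages received the same w1118 females. The maternal genotype is therefore identical, and you can analyze the data you have.

Reduce each embryo to one value, using the same definition of the posterior cap throughout. Average those values within each group, and divide the one-copy mean by the control mean to get R. Then calculate 2R − 1, which is the share of lost expression regained. A ratio of 0.5 means none was regained, and a ratio of 1 means all of it was.

For the uncertainty, resample embryos with replacement within each group a few thousand times, recalculate both quantities, and take the central 95 percent of the values. Report the estimate with that interval, and give the parents' genotypes in your methods.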